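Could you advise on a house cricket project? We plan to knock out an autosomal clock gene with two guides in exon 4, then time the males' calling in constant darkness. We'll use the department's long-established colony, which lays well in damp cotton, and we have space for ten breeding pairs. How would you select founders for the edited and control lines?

You'd be letting a colony kept for easy breeding define normal timekeeping. Old stocks can differ in ways unrelated to their use, and the difference ends up in your effect size. Mice engineered with human antibody receptors show the pattern: for unknown reasons, even untreated ones can carry fewer tuberculosis bacteria early in infection, potentially masking a treatment's benefit.

Your equivalent would be controls whose clocks are already broken, making the knockout look mild. I can't say that your colony has any, but white-eyed *Gryllus bimaculatus* can carry a *period* deletion that mimics a knockout. Such deletions remove primer sites, so carriers give clean sequence from the remaining allele.

I'd demand two intact copies in all twenty founders. Amplify exon 4, an adjacent exon and an unlinked control from each virgin. If the target keeps failing while the control works, treat that as a possible genotype. Sequence the successful products, then measure target dosage in genomic DNA against a single-copy autosomal gene. Carriers should fall near 0.5, so pair only animals near 1.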